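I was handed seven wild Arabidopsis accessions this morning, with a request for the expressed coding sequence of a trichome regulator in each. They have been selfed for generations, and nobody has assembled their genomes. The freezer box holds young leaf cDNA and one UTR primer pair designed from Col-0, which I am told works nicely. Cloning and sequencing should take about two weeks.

Could I just take the commonest clone? That assumes one transcript per plant, which selfing doesn't ensure. Duplicated first exons with different 5′ UTRs could amplify so unevenly that my primer picks the winner, and rerunning it would tell me nothing new. I'll start all seven with two non-overlapping forward primers, one by the start codon and one farther upstream, in separate tubes with the same reverse primer. I'll score about twelve clones from each. If they conflict, I'll sequence the locus, upstream DNA included, and place each transcript on its copy before naming any sequence.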